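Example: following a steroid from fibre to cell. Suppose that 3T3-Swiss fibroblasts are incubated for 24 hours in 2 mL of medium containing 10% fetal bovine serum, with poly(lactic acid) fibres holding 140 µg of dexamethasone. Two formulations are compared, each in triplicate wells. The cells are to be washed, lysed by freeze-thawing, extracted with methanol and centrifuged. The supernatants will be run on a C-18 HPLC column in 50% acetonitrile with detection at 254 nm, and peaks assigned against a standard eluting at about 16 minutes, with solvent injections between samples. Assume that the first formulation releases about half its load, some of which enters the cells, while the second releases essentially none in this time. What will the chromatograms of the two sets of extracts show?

Extracts from the first formulation will show a small dexamethasone peak at about 16 minutes, and those from the second will show essentially none. Both will have early peaks from cell material.

Releasing 70 µg into 2 mL gives 35 µg/mL, so even roughly 0.1% retained by the washed cells provides 70 ng, enough for UV detection. Could a cellular compound mimic this peak? The main absorbers at 254 nm, such as nucleotides, are polar and elute near the solvent front in 50% acetonitrile, while methanol precipitates most protein. Both sets also contain the same cells and serum, so background would appear in both. The extra peak therefore represents cell-associated dexamethasone.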